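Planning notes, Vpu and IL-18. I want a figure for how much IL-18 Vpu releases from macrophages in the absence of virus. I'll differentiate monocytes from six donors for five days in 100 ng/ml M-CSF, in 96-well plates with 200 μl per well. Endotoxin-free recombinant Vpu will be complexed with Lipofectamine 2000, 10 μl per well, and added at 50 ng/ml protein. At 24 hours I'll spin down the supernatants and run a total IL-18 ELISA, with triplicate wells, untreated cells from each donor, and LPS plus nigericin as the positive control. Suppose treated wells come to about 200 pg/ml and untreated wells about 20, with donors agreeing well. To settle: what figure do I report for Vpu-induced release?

Let's write down what separates our two wells. One gets Vpu plus Lipofectamine, and the other gets neither. Subtracting 20 from 200 isolates Vpu only if the lipid does almost nothing.

Could we assume that here? A usual 96-well dose is roughly 0.2–0.5 μl, so our 10 μl is about twenty to fifty times higher, around 5% of the culture volume, with only 10 ng of protein. Over 24 hours, that much cationic lipid is likely to kill many primary macrophages, and it can also activate the inflammasome through lysosomal damage.

Macrophages already contain pro-IL-18, so they need no priming to spill it. A total IL-18 assay may count that precursor along with the mature cytokine, and spinning removes neither. The lipid could plausibly explain the entire rise. Donors would agree because they all receive the same insult, and the positive control cannot separate the causes.

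We therefore have no figure for Vpu-induced release. The 180 pg/ml is the effect of Vpu and Lipofectamine together. We should titrate the lipid down to a tolerated dose, check LDH release, and repeat with matched lipid-only wells, ideally also lipid carrying an irrelevant protein. We then report Vpu minus that matched control for each donor.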